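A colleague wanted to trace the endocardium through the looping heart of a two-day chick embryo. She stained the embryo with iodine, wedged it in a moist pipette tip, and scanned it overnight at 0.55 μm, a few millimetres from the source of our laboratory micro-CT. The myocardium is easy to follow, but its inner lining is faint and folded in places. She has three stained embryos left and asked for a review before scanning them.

Most people would stiffen the mount, wait longer, and apply drift correction. Those measures miss a likely cause, which is radiant heat reaching the embryo throughout the scan. Waiting does not stop that heating, and realigning projections cannot restore a lining that has deformed.

The main change I recommend is reflective Mylar, which turns back radiant heat while absorbing few X-rays. She should embed the next embryo in just-melted cocoa butter in a straw about 4 mm wide, let it set, and wrap a few snug layers over its position. The butter keeps tissue supported and moist. Although crystalline, it looks uniform at this resolution, so she can try thresholding first.

She should fasten the film outside the field, check clearance through a full turn, and let the mount equilibrate. If same-angle projections taken minutes apart show movement, she can add layers or distance.

Evidence for the wrap is only qualitative, so she should scan a spare wrapped and then unwrapped. Histology should confirm that the layer she traces is endocardium.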